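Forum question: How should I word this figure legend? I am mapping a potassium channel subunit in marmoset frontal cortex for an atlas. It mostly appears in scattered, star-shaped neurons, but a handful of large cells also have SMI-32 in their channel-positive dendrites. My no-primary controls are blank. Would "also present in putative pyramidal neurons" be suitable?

Best answer: Leave their type undetermined for now. In macaques, SMI-32 also labels some large multipolar neurons that are probably interneurons, and such cells could explain your entire handful. The evidence is limited, so check your marmoset tissue directly. Trace those dendrites to their somata in confocal stacks, looking for a pyramidal body and a dominant apical dendrite pointing toward the pia. Then costain the same area for neurogranin, keeping your channel staining unchanged. Use "pyramidal" only if both agree. Radiating dendrites with no neurogranin overlap favor interneurons.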